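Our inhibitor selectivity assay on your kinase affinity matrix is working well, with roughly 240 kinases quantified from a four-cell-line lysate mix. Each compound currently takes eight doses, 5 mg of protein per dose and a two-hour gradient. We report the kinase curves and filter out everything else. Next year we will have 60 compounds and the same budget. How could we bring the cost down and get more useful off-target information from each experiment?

I'd cut input and instrument time first, and stop discarding the non-kinase data.

1. Try 1 to 2 mg per pulldown with proportionally fewer beads, using 30 to 45 minute DIA runs.
2. Screen at 100 nM and 1 µM in duplicate with shared DMSO controls, reserving full curves for leads. Add 10 µM for weaker compounds.
3. Fit curves to all proteins, starting with your existing data. This can reveal off-targets such as NQO2 and ferrochelatase for free, although cyclins and other partners drop indirectly. If BRD2, BRD3 and BRD4 drop together, treat them as putative direct targets even if CDK9 drops too, since kinase inhibitors can occupy bromodomains. Check with JQ1 competition.
4. Make one large lysate batch to keep compounds comparable.

Benchmark on three previously profiled compounds before switching. If DIA loses too many kinases, multiplex each curve with TMT, accepting some ratio compression. For finalists, thermal profiling can find targets the beads never capture.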